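A toad placed in an arena, half of it sprayed with pesticide, may sit motionless for an hour. A test that ends then can find no preference, although a full day reveals clear avoidance. Adding toads doesn't help, because it only describes that first hour more precisely.

Certain mouse marrow progenitors yield few dendritic cells after the standard week in culture, when their faster relatives are already peaking. Their own peak comes after the second week, probably because they have several stages to pass through. The harvest day is best chosen by counting cells over time.

In each case, a subject that is able to respond is written off because the clock was stopped too soon.

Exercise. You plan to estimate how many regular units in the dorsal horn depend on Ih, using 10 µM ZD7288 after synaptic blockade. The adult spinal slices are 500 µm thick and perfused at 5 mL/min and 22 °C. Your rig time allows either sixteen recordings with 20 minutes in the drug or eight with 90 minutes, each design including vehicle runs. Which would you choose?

Solution. The choice is between more observations and longer ones. Sixteen brief recordings are like extra toads: they sharpen an estimate of the early response. Neurons that would stop later correspond to the slow progenitors, and would be misfiled as independent of Ih, biasing the estimate downward.

The comparisons cannot supply the waiting time. It is a particular fact about these slices that 10 µM ZD7288 can require 70–90 minutes to block Ih almost entirely, with slow penetration a probable contributor. Choose the eight longer recordings, keep the synaptic blockers flowing, and measure during minutes 85–90 of exposure. Count a unit as inhibited at 20% of control or less.

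One difference matters when you verify the duration. With toads, you watch until the behaviour stops drifting, but a neuron can fire steadily while block is still partial. Follow the current instead: voltage-clamp a few neurons at the same depth, temperature and flow, and take the time at which block is nearly total and no longer growing.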